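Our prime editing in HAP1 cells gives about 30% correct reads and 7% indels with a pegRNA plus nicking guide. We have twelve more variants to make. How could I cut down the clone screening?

I'd raise the fraction of cleanly edited cells before cloning, then let each pool's sequencing tell you how few clones to pick. In haploid HAP1, 30% correct reads means roughly 30% correct clones, so nine clones give you about a 95% chance of at least one hit. At 50%, five will do. Pick about fifteen at your current rate if you want two independent clones.

For the new variants, test two or three epegRNAs each with PEmax. HAP1 is mismatch repair proficient, so transient MLH1dn often helps with small substitutions, as do nearby silent changes if your experiment tolerates them. Use a PE3b nicking guide wherever the edit allows one, since it usually cuts indels. Search NAG PAMs as well as NGG for these, but check that a NAG guide beats the pegRNA alone, as SpCas9 recognizes NAG only weakly. Enrich transfected cells by sorting on a fluorescent marker at about 48 hours, or with a short puromycin pulse if you include a resistance marker.

Sequence the pools around day five, freeze a backup, and seed single cells only from the best. Below about 10% editing, I'd redesign first. Genotype by PCR from crude lysates, using Sanger or one barcoded amplicon run for all twelve variants.

Start with low-passage, mostly haploid cells and gate on small cells when sorting, because diploids give you heterozygotes. Recheck ploidy in the final clones, and keep an unedited sibling or two as controls.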